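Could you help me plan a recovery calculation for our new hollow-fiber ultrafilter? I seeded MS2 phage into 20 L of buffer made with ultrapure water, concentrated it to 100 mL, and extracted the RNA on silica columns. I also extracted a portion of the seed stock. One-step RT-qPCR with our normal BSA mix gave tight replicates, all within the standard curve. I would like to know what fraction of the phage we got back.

These Ct values reflect the RNA that survives filtration and extraction, plus any inhibition. In environmental concentrates, humics can outlast cleanup and BSA, making T4 gene 32 protein at 25 ng/µL worth adding. Its benefit varies between labs and needs checking with spiked RNA. Your buffer was made with ultrapure water, however, so there were no humics to concentrate. Keep your normal mix and routine spike control. Convert Ct to copies, scale for the portions extracted and assayed, and calculate percent recovery as 100 × total copies recovered ÷ total copies seeded.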